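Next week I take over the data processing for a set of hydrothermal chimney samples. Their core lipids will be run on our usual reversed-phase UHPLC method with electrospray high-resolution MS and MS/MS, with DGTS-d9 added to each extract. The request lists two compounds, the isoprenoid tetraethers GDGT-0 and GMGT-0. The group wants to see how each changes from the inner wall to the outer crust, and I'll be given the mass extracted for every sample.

The main choice is where to look for the bridged compound, and ordinarily I'd look a few minutes before the unbridged one. When does that habit fail? It fails when it is extended to the branched lipid brGMGT-1a, which on one reversed-phase method trails brGDGT-1a as a pair of peaks, roughly 0.4 and 0.7 minutes behind. Nothing on this request is branched. GMGT-0 is isoprenoid, and isoprenoid GMGTs really do come out ahead of their unbridged equivalents in reversed phase, so my normal routine applies.

First, I'll extract the protonated ion of GDGT-0 at m/z 1302.323 with our usual narrow mass tolerance, and note its retention time in each file.

Second, I'll extract GMGT-0, which has two fewer hydrogens, at m/z 1300.307. Its window will cover the few minutes before GDGT-0.

Third, I'll assign the peaks by our everyday criteria of mass, retention and the fragment spectra collected with the run. That is the same treatment every lipid in the method gets.

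Fourth, I'll integrate each compound, adding together its protonated, ammonium and sodium ions where they appear. I'll divide each total by the DGTS-d9 area and then by the mass of chimney material extracted, so that a larger piece doesn't look richer merely through its size.

Fifth, I'll arrange the samples by their position in the wall. Turning the two signals into a true ratio would take response factors, but the group has asked how each lipid changes from place to place, and normalised areas answer that directly.

I'll keep the early window for GMGT-0, process the batch in the ordinary way, and hand over one inner-to-outer profile for each compound.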